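Cloudy wells at every dose seem to say that an antifungal is powerless against Cryptococcus. For one blocker of fatty acid production, that reading is wrong. The fungus tolerates it in an ordinary incubator but is inhibited under 5% carbon dioxide, as found in the body. The reason may be an altered membrane.

More generally, a treatment may matter only in a certain environment. If the routine protocol fails to provide that environment, the result understates what the treatment can do.

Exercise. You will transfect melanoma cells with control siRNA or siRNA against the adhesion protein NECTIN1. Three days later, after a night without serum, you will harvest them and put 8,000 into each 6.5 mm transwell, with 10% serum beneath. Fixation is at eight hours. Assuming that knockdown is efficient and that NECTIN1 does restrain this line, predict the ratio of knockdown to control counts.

Solution. First identify the environment that the treatment requires. The siRNA takes the place of the antifungal, and a connected cell layer that of carbon dioxide. Newly harvested, thinly spread cells have neither the time nor the neighbours to form junctions, so the controls are already released from the restraint that knockdown would remove. The denominator is inflated, and the ratio should lie near one, falsely suggesting that NECTIN1 is irrelevant.

A valid test lets the controls form junctions before they meet attractant. The membrane area is about 0.33 cm², so a density of 120,000 cells/cm² requires about 40,000 cells, five times the planned number. Carry out the starvation in the insert, for 12 hours, with serum-free medium lacking insulin and IGF1 in both chambers. Confirm border staining for α-catenin in an extra control insert, and start the gradient by transferring the undisturbed inserts to 10% serum.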